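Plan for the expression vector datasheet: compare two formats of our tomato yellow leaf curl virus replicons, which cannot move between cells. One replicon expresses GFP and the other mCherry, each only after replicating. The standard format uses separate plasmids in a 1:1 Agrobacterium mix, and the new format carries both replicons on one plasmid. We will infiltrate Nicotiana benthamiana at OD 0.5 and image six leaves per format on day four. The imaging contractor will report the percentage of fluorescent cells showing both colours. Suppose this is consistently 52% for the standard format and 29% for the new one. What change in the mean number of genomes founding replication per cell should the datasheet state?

The tempting calculation treats green and red founders as independent, equally likely Poisson events. If each colour establishes with probability p, the double-positive share of fluorescent cells is p/(2 − p). The two percentages then give about 2.3 and 1.2 founders per cell, an apparent halving. Whether that means anything depends on what happens between infiltration and counting.

Delivery comes first. In the standard mix, the colours arrive on separate T-DNAs, and a cell may receive only one. In the new format they travel together, which by itself should increase double labelling. It cannot readily explain the fall, but it does mean that the same independence assumption is not assured in both formats.

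Each replicon must then be released and begin replicating. The 1:1 mix makes equal chances reasonable for separate, matched plasmids. Sharing a plasmid guarantees equal delivery, but not equal release, because position and neighbouring origins can favour one replicon, and releasing one may compromise the other. This matters quantitatively. An unchanged mean of 2.3 founders, split roughly five to one between colours, also gives about 29% double positives.

Later steps are less troubling. The replicons cannot spread, unreplicated DNA gives no signal, and both formats share fluorophores and imaging day. Six consistent leaves make chance an unlikely explanation. However, the contractor's figure merges green-only with red-only cells and discards dark cells, removing exactly the information needed to distinguish fewer founders from biased founding.

The datasheet should state no founder-number change, because these figures cannot determine one. Report that co-expression among fluorescent cells fell from 52% to 29%, and have the contractor supply green-only, red-only, double and dark counts from the same images. Unequal replicon release is an unproven risk, but I am confident that these two percentages alone do not justify claiming a halving.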